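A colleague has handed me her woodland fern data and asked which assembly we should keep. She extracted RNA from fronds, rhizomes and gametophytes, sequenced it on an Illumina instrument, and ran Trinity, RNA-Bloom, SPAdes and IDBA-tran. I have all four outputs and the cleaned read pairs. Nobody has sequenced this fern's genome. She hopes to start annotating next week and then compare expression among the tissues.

The routine answer is to take whichever assembly tops RSEM-EVAL, but that score has preferences of its own. It mostly rewards completeness, and its size penalty does not reliably stop bloated or misassembled entries. I would probably be picking Trinity or RNA-Bloom before running anything. Switching to TransRate would tilt me toward SPAdes, because it likes correct, nonredundant contigs and is lenient about fragments.

So I need both, on the same read pairs, after dropping contigs under 200 bases everywhere. The orders could come out nearly backwards from each other. Not every lab sees that, so I will put ours side by side and find out.

What matters most is having other measurements to decide with. I will run BUSCO and keep single-copy, duplicated, fragmented and missing in four columns, since the overall complete figure hides extra copies. To see whether genes are whole, I will use complete BUSCOs and count known plant proteins that one contig covers nearly end to end. Adding up coverage from several contigs would flatter a shattered assembly.

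For redundancy, I want duplicated BUSCOs and the share of bases TransRate finds uncovered. Duplication can run from a few percent to around a third depending on the assembler. Those expectations come mainly from model organisms and default settings, and my fern may have many real paralogs, so I will only compare its assemblies with one another.

If the scores conflict, obviously broken or incomplete candidates go first. Of the similarly complete remainder, I keep the least redundant. Were she hunting isoforms, I would allow more copies, and if false transcripts were expensive, I would lean on TransRate.

Should only bulky assemblies be complete enough, I will cluster them and measure everything again. Fewer duplicates with complete genes retained counts as success, even if RSEM-EVAL drops. Whichever wins, I will examine contigs hitting unrelated proteins, because lean assemblies contain chimeras too.

She gets both scores, my reasoning, and a warning that the downstream benefit of this rule is untested.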